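A hasty reader might assume that plenty of targocil must prevent *Staphylococcus aureus* from accumulating the wall polymer whose export it blocks. After all, a little stops growth in broth. In serum, however, the polymer can build up anyway, and the reason is unknown.

A similar mistake is to choose heartworm drug doses from cultured larvae. Larvae that develop inside an animal can need vastly more to paralyse them, probably because culture produces weaklings. In each case, repeating the convenient test would only reproduce its exaggerated picture of susceptibility.

Exercise.

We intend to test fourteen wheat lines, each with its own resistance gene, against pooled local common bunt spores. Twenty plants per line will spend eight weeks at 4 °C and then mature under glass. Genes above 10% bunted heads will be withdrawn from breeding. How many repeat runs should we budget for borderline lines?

Solution. The wheat faces bunt as those organisms face drugs, and its indoor upbringing is the convenient test. This regime raises infection, probably through long early cold, so a useful gene could fail in every run. Replication would reduce the noise while preserving the bias.

No number of greenhouse runs makes the 10% field cutoff valid there. Budget instead for two autumn-sown field seasons, each with checks and at least two randomized blocks of about 140 plants per plot. Include clear indoor failures as well as borderline ones, since all are unconfirmed. Withdraw a gene only if it repeatedly exceeds 10% outdoors.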